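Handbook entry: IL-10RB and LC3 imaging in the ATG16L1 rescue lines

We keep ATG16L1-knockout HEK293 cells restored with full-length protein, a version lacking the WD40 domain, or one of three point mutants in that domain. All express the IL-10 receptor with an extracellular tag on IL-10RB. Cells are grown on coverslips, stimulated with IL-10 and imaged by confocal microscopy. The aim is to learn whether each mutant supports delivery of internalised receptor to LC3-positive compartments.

The overlap in a fixed image is roughly the arrival rate multiplied by the residence time. IL-10RB probably meets LC3 only briefly, so IL-10 alone leaves every line near background. Pretreat with bafilomycin A1 to reveal the difference.

1. Run both the full-length and deletion lines every time, because they define the scale. Consider matched, stable LC3B expression, since the assay was established with ectopic LC3B.
2. **Give all lines 75–100 nM bafilomycin in complete medium for one to two hours.** This step matters most, and probably works by slowing trafficking and degradation. The drug does block V-ATPase-driven LC3 lipidation, which also needs the WD40 domain, but sharing that requirement does not make this readout drug-sensitive.
3. Label surface receptor on ice after pretreatment, keeping the drug present, so that uptake starts together in all lines.
4. Add warm medium with bafilomycin and about 50 ng/ml IL-10. Try 30 minutes first, as vesicles appear within 5–15 minutes.
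5. Fix in 100% methanol at −20°C for five minutes, which suits LC3 antibody staining.
6. In each cell, divide LC3-positive receptor vesicles by all receptor vesicles. Report the total separately, because WD40 loss also reduces early vesicle numbers, even with the drug.
7. Check a drug-only coverslip and rescore with one channel shifted, because accumulated autophagosomes increase chance overlap.
8. Express each mutant as (mutant − deletion)/(full-length − deletion). Do not rank mutants if the controls fail to separate, since the denominator is then mostly noise.

The evidence is limited to engineered cells, and the timings are suggestions. Pilot them on the two controls, extending towards six hours if needed, and keep the shortest pretreatment that separates them clearly. Small defects may go undetected, and overlap does not prove that LC3 is lipidated on the receptor's own membrane.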